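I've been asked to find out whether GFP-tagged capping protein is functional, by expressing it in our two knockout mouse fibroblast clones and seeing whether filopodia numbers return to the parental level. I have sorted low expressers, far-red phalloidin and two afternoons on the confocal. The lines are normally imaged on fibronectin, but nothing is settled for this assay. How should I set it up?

A rescue needs a visible defect, and this defect is a shape that depends on what the cell is holding on to. Firm attachment can suppress protrusions, probably because spreading tightens the membrane they have to push against. Mutant and normal cells then score alike.

If I default to fibronectin, my untransfected knockouts will already have no excess of filopodia. A working fusion and a dead one would give the same count, and I might approve a useless construct.

So I have to vary adhesiveness before I judge rescue. These knockouts make extra stress fibers and focal adhesions on fibronectin, but numerous filopodia on bare glass or poly-L-lysine. I'll plate parental, knockout and tagged lines sparsely on all three, trying 0.01% poly-L-lysine for 30 minutes and using fibronectin at 20 µg/mL for an hour. Serum stays constant, and I'll fix gently in warm 4% paraformaldehyde for 20 minutes to retain loose cells. I'll score the fusion only on surfaces where both knockouts clearly exceed their parental control.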